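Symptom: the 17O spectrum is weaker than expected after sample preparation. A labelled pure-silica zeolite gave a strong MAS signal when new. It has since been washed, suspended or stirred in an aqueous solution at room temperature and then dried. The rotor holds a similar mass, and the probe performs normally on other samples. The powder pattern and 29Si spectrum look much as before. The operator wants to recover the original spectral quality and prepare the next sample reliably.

The likely cause is that ordinary water has replaced some of the labelled framework oxygen. Hydrophobicity and undetectable silanols give no guarantee against this. Small amounts of water enter without filling the pores, and bonds break and re-form within hours. Because the structure is rebuilt, normal diffraction and 29Si results cannot show that the label survived.

1. Review the water contact, including duration, agitation and drying. After a week of stirring, expect exchange of roughly a tenth for FER, a third for MFI and up to half for CHA. These guides rest on few preparations, and the size of the loss is inferred from uptake. Do not scale them linearly with time, because exchange can level off within about a week.

2. Dry and weigh the powder. Record short-flip-angle 17O MAS spectra of it and a never-wetted standard of known enrichment under matching conditions. Normalise for mass and scan count, and allow several percentage points of uncertainty.

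3. Calculate the exchanged fraction, f = (x − x0)/(xw − x0), where x0 and x are the initial and final framework isotope fractions and xw is that of the excess water. For a well-labelled solid in ordinary water, about 1 − f of the signal remains.

4. Multiply the scan count by 1/(1 − f)² to restore the signal-to-noise ratio. Losing half the label requires four times the scans.

5. Confirm that the remaining label is in framework bridges by triple-quantum MAS, which excludes mobile water. Assess damage separately by 29Si NMR and diffraction.

6. Recalibrate any reference that has been wet.

To prevent a recurrence, keep labelled stock dry and do aqueous work with unlabelled material. If contact is unavoidable, first test a small portion with the same duration, agitation and drying. Shaking may cause less exchange than stirring, but it does not prevent it. These estimates do not cover humid air or dense silica.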